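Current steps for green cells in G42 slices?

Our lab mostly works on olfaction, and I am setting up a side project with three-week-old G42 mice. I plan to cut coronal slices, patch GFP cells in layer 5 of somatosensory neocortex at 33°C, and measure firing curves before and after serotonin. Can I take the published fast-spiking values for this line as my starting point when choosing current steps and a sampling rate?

Best answer: Yes, those values suit your experiment.

Borrowing becomes risky when you take a reporter outside the region where it was characterized. Your olfactory colleagues could run into this with the very same animals. In young mice, G42 cells in anterior piriform cortex and the endopiriform area have high input resistance and broad spikes, and they adapt strongly. Anyone recording there should first compare them with neocortical G42 cells in the same slices.

Your cells are in somatosensory neocortex, though, and neocortex is where G42 is established as a marker of fast-spiking parvalbumin cells. You have no second region to validate.

Expect low input resistance, brief spikes and high sustained rates with little adaptation. Steps of 50 pA, continuing to several hundred picoamps or more until the rate levels off, are a sensible start. Sample at around 50 kHz to resolve the narrow spikes, balance the bridge, and watch access resistance during the serotonin application as you normally would. Build the protocol from the published values and start recording.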